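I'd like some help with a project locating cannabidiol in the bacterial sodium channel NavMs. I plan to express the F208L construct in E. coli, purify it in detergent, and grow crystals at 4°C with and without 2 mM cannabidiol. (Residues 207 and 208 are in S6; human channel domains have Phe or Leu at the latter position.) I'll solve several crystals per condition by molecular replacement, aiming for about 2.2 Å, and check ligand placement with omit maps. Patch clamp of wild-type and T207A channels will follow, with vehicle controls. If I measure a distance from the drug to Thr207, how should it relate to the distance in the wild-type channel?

The straightforward expectation is that your measured distance will be about the same as in the wild-type channel, since Thr207 itself is unchanged and sits on the same S6 helix.

What could undo that is the substitution next door. To change the distance appreciably, F208L would have to bend or rotate S6, or remove a contact that determines how the drug sits. Phe to Leu is a conservative exchange, however: both are bulky, hydrophobic and well suited to a membrane helix. Consecutive residues also point about 100° apart around a helix, so the side chain at 208 faces a different direction from Thr207 and is unlikely to displace it. Human channel domains use either residue at this position, which is good reason to think that the fold accommodates both. I would expect only slight local repacking.

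For scale, well-ordered atoms at 2.2 Å have coordinate errors of roughly 0.2–0.3 Å, and a partly occupied ligand will be less precise. Any shift caused by the substitution is likely to be of that order or smaller. Report the distance between named atoms, with its spread across crystals, and state the construct used. Your wild-type and T207A recordings will then test whether that side chain contributes to inhibition.

The simple expectation holds: take the F208L distance as a good estimate of the wild-type distance, probably to within about half an ångström.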